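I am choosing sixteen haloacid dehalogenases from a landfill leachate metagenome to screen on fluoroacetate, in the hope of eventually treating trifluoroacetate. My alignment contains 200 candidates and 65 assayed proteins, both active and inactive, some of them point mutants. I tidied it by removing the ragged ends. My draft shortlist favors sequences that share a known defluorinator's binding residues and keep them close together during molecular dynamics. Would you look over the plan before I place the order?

I would rebuild the shortlist. A homolog can have all the right binding residues, hold them tightly together and still remove only chlorine. Some of the information you need lies elsewhere, including the C-terminal ends you deleted. Neither tail flexibility nor position on a tree is an established substitute.

Restore the ends, realign with structural guidance and learn the ranking from your 65 measured proteins. To do that, convert each nonconstant column into one-hot features and fit a cross-validated random forest with 1,000 trees. Evaluate it by setting aside whole clusters, always keeping mutants with their parents so that near-copies cannot flatter it. Use nearest-homolog prediction as your benchmark, and fall back on diversity if both perform badly.

Take about thirteen varied sequences with high full-length probabilities, plus three from further down. A second model using the last 41 aligned positions should serve only as a cross-check. Prospective support is limited, so verify the picks by measuring fluoride.

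Trifluoroacetate needs its own assay. You should not expect even a good fluoroacetate enzyme to cleave it.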